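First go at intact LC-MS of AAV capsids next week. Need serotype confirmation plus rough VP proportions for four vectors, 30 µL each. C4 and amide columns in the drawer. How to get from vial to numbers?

I'd use the amide, provided it's wide-pore, since it usually separates VP1 from VP2 better than C4. Take identity from MS and proportions from inline fluorescence (280 nm excitation, 350 nm emission) or the less sensitive UV.

Start with 0.1% difluoroacetic acid in water and acetonitrile, at 25 °C and 0.2 mL/min for a 2.1 mm column. Heating this column is fine for identity, but can make AAV2's VP1 and VP2 overlap and skew their proportions. For other serotypes, check which temperature separates that pair best. Load at 85% acetonitrile, drop quickly to 72%, then run to 58% over 25 minutes. Divert early salts and surfactant to waste, and rehearse on spare AAV.

Treat 5 µL of each vector with 10% acetic acid for 15 minutes in low-binding vials. Aim for roughly 1e10 capsids in 1 to 2 µL, since larger aqueous injections distort peaks, and run blanks between vectors. Dilute stocks suit the C4, which accepts larger volumes: try 20 to 45% acetonitrile at 70 °C.

Deconvolute each peak, expecting VP3 near 60 kDa, VP2 near 66 and VP1 near 82. Calculate theoretical masses beforehand, allowing for initiator loss and the usual acetylation of VP1 and VP3. Look for agreement within about 3 Da, and peptide map any candidates too close to distinguish.

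Divide fluorescence areas by each protein's tryptophan count and normalise to 100%. Expect very roughly 1:1:10 for VP1:VP2:VP3. Without an optical detector, use a stained gel, because MS intensities are biased.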